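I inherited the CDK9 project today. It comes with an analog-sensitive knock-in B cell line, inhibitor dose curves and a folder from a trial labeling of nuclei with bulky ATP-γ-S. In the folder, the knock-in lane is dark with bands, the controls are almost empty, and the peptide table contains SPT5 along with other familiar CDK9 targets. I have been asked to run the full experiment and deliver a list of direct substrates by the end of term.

A rushed list would count every captured peptide as a substrate, including sticky peptides and those labeled by other enzymes. I need controls and replication to remove them.

Do I also need more kinase? Knock-ins that respond to inhibitor sometimes label too poorly for mapping. With faint lanes and missing known targets, I would express extra analog-sensitive CDK9 and check its binding to cyclin T1. But this folder shows strong specific labeling, and SPT5 is already there. Native expression is sufficient, and raising it would invite nonphysiological hits. I will use the line unchanged.

I will repeat the trial conditions on at least two batches of nuclei, at about 1 mg of protein apiece. Alongside them go wild-type nuclei with analog and knock-in nuclei with plain ATP. After checking aliquots by blot, I will submit everything and keep sites seen in every batch and neither control. Then I will compare those with phosphorylation changes after inhibition and test the important ones using purified CDK9–cyclin T1. My report will leave undetected proteins as open questions.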